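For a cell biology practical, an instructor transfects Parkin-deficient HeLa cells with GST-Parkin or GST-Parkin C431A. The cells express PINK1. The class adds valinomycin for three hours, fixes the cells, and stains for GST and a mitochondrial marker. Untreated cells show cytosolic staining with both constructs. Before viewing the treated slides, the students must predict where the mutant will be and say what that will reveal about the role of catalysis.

**Question 1. What is the usual prediction, and why does it fail?**

The usual prediction is cytosolic staining, because C431A cannot deposit the ubiquitin that PINK1 converts into extra docking sites. This overlooks the fact that GST dimerizes. Expect mitochondrial enrichment, although GFP- or HA-tagged C431A would be recruited poorly.

**Question 2. How can an inactive enzyme accumulate?**

PINK1 still generates a little phospho-ubiquitin. Each bound Parkin probably brings its partner along, and the pair may also hold on more tightly. This explanation is likely but unproven, and the effect is known from overexpression in one cell line. It does not establish restored mitophagy.

**Question 3. How should the class test the need for catalysis?**

They should compare wild type and C431A with both GST and HA tags, and base their answer on the HA pair. A wild-type control alone cannot expose the rescue. They should add GST-Parkin C431A/A320R, which should stay cytosolic because its phospho-ubiquitin binding is disrupted, and score over 100 cells per condition in each of three experiments, including vehicle controls.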